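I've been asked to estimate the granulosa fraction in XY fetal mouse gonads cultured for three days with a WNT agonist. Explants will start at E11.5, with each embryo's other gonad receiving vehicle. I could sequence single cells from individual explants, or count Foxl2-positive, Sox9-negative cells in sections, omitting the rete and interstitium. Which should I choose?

Most people would worry about staging differences, but paired gonads take care of those. What bothers me is defining a cell type by markers in an unfamiliar state, where other cells may switch them on and get included. In worms, the supposedly neuronal rab-3 promoter can become active in the ageing gut, so neurons may get undeserved credit.

My equivalent of the gut would be supporting-like cells. In XY Znrf3 mutants, where WNT signalling is also raised, they expand, express Foxl2 and appear to spread beyond the rete. I can only suspect this in explants, but it would exaggerate conversion.

I'll sequence, clustering with stage-matched XX and XY controls and counting granulosa cells, supporting-like cells and precursors separately. On spare sections I'll add Pax8, thresholded at negative-control background to catch weak cells. No known marker separates the types cleanly, so those counts stay provisional until the transcriptomes support them.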